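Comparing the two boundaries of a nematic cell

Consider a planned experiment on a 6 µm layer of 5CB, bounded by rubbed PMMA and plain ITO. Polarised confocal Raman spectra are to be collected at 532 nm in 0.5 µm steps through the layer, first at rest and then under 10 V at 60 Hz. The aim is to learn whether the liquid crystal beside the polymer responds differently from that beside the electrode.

Every spectrum must be normalised before depths are compared. The field alters signal collection as well as orientation, making the raw off/on ratio much greater at the PMMA. This resembles an anchoring difference, but it is mainly optical and largely disappears after normalisation.

1. Work through a 0.15 mm coverslip with a 25 µm pinhole. Thick glass severely degrades both signal and depth resolution.
2. Include 0.326 mM [Fe(bipy)₃](BArF)₂ in the ethyl acetate solution used to spin about 0.5 µm of PMMA. Set zero depth at this marker's 1486 cm⁻¹ maximum.
3. With polarisation along the rubbing direction, measure S near 1605 cm⁻¹ and N at 625 cm⁻¹.
4. Calculate R = (S_off/N_off)/(S_on/N_on) at each depth.

N is constant under in-plane rotation of the polarisation, but may respond to tilt. If switching changes its depth-integrated signal proportionally much more than the marker's, validate another reference.

Unresolved foci give matching values whatever the anchoring. Compare resolved positions within the 5CB, and accept different reorientation only when their R values differ by more than the noise.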